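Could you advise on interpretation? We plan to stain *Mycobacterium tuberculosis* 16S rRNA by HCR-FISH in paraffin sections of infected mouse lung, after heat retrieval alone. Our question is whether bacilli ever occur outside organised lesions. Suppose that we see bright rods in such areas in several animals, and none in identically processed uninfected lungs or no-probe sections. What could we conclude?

The obvious concern is background fluorescence, which your blank controls would answer. You are also sending probes through a barely opened wall, and targets that stay shut away go uncounted. In this organism, the capsule and mycolic acids probably limit entry, leaving rRNA labelling incomplete and much single-operon mRNA unseen. People seeking that mRNA can open the envelope inward under RNase inhibition, using glycosidases, SDS, proteases, acid, two mycolate esterases and lysozyme before heat. They should check it on a known transcript, as results vary among labs.

For poor entry to mislead you, however, your claim would have to rest on a count or an absence. You ask only whether bacilli ever occur there. Missed cells cannot cancel the ones you see. Keep your ordinary retrieval, 15 minutes at 95°C in Tris-EDTA, and if those rods appear, conclude that bacilli do occur outside organised lesions.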